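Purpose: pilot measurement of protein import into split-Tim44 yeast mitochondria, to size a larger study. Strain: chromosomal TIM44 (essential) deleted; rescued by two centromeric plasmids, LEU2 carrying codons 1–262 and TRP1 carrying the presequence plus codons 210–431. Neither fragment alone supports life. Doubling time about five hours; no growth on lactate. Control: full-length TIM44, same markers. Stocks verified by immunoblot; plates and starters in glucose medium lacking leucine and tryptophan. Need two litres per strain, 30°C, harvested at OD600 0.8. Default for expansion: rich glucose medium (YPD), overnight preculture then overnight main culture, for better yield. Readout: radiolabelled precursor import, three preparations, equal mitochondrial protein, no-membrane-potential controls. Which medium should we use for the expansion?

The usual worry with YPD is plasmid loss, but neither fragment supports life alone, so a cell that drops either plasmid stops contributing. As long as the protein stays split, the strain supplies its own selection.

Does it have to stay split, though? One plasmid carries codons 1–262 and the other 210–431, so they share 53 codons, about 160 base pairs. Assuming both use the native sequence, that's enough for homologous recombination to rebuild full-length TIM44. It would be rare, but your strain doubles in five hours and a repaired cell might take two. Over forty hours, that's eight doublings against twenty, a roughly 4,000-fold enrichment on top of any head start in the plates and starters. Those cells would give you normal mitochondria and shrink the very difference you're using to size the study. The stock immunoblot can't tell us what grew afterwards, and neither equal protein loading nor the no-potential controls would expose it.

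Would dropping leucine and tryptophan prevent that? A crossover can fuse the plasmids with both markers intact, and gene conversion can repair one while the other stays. So selection can't be a guarantee, but it only has to do better than YPD to be worth keeping. A repaired cell no longer needs two plasmids, and a fused plasmid with two centromeres is unstable and liable to rearrange. Descendants that shed LEU2 or TRP1 along the way would stop growing in dropout medium, while rich medium would let them all multiply.

I can't calculate whether that removes enough of them. It took an experiment to find that one night off selection can bring back the full-length protein, and that cultures kept under selection throughout can remain free of detectable amounts. That observation is thinly documented, and marker loss is only a plausible explanation for it, but acting on it is cheap. Two litres at OD600 0.8 is roughly the same amount of yeast in either medium, so we'd mostly be paying in hours.

Use glucose medium lacking leucine and tryptophan at every stage, including the final overnight, and grow the control the same way. Then blot a little of each mitochondrial preparation for full-length Tim44, which will show whether selection held, and leave any positive split batch out of the pilot.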